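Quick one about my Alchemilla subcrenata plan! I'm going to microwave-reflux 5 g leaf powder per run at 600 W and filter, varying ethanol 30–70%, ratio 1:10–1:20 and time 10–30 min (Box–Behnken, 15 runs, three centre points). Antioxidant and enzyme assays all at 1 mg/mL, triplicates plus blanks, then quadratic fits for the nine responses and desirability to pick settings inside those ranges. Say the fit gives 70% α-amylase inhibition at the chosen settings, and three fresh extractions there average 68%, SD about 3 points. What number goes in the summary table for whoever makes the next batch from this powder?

A quadratic with ten coefficients fitted to 15 runs could misdescribe the surface, and picking its best point tends to flatter the prediction. But you have tested that point with fresh extractions. Their standard error is about 1.7 points, so the two-point shortfall is ordinary scatter. A poor fit might mean that better settings exist elsewhere, but it cannot undo what you measured here.

The other question is whether the colour change really reflects inhibition. Leaf pigments and reducing compounds contribute to a DNS reading, but extract blanks without enzyme remove that, and uncorrected colour would hide inhibition. If you use starch–iodine, antioxidants can bleach the colour, which also understates it. An inactive extract should therefore read near zero after blanking, nowhere near 68%. Alchemilla tannins may well inhibit by binding protein nonspecifically, but that is still reproducible inhibition in this assay.

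Put 68% α-amylase inhibition at 1 mg/mL in the table (SD 3 percentage points, three independent extractions), with the ethanol percentage, ratio, time, 5 g load and 600 W beside it. List 70% separately as the model prediction. The next batch from this powder, assayed the same way, will most likely land in the mid-60s to low 70s.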